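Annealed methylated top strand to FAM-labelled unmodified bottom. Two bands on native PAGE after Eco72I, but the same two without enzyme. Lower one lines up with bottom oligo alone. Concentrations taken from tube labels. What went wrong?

Most likely you have excess bottom strand, so the lower band is free FAM oligo and the upper is your duplex. Both appear without enzyme, so neither is a digestion product. Label amounts and resuspension errors can easily put the ratio off.

Measure both stocks by A260 using their own extinction coefficients, allowing for FAM. Then anneal a fixed amount of bottom strand with 0.8, 1, 1.2, 1.5 and 2 equivalents of top. Use about 1 µM in 10 mM Tris, pH 8, with 50 mM NaCl, heat to 95 °C for three minutes and cool over an hour.

- If the lower band disappears, use the lowest ratio that removes it. A little spare unlabelled top is usually harmless.
- If it persists with smearing, the duplex may be melting, so run the gel cold at lower voltage and don't heat the samples.
- If a sharp band persists, check complementarity and look for truncated oligos on a urea gel. You can always purify the duplex from a native gel.

Your duplex is hemimethylated, which only partly protects it from Eco72I. Expect very roughly half to be cut with 1.8 units per pmol for 16 hours at 37 °C, though a milder digest may show little. Digest a fully unmethylated version alongside to show that Eco72I is active and can cut this oligo. Check both on a 20% urea gel too, since the free oligo could hide a product on native PAGE.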